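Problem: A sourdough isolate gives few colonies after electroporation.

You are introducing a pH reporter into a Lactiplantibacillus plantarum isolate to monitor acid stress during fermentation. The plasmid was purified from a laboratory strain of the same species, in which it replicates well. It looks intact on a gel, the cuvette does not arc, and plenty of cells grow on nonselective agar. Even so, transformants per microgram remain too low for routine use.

Suspect the production host. Strains of one species can differ in restriction and methylation, so a relative's plasmid may be unprotected and can even transform worse than unmethylated DNA. Unless the donor derives from your isolate or has a verified matching methylation pattern, try plasmid from dam⁻ dcm⁻ E. coli, provided it replicates there. This default comes from limited evidence in bifidobacteria, so confirm it for your isolate. Electroporate one cell batch with equal amounts from both sources in triplicate, include a no-DNA control, and keep the relative only if it does better.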